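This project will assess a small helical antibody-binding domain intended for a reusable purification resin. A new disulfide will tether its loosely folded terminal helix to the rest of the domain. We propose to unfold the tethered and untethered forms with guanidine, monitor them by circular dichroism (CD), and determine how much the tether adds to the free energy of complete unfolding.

The analysis will pair CD with hydrogen exchange at the core. The reason comes from insulin glargine, where anchoring a labile helix with a diselenide leaves the most protected amide's exchange nearly unchanged, although two-state CD analysis predicts approximately fivefold slowing. That discrepancy is established only for that modification, so we will test for it in our domain before claiming a global gain.

1. We will fix common conditions before collecting data. Both forms will be examined by both methods with matched buffer, pH and temperature, at concentrations that minimize dimers. This takes priority because every later comparison depends on it.

2. We will fit each CD curve to a two-state model and extrapolate to zero guanidine. The tethered form's unfolding free energy minus the untethered form's gives ΔΔG(CD). The expected slowing is exp[ΔΔG(CD)/RT], where R is the gas constant and T is absolute temperature.

3. We will transfer each form into D2O buffer and collect successive NMR spectra. Exponential fits for the same highly protected core amides will give rates, k, from which ΔΔG(exchange) = RT ln[k(untethered)/k(tethered)].

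4. We will compare the estimates with their uncertainties. If they are consistent, the CD result will stand. If exchange gives substantially less, neither will yet count as the gain for complete unfolding. Such a gap could reflect a helix melting independently or amides exchanging through partial openings, and this comparison cannot separate those possibilities.

5. If resin development demands one figure, we will repeat exchange through a guanidine series reaching the foot of the unfolding transition. We will check association and verify EX2 kinetics, meaning that rates track opening equilibria. Movement of the protection ratio toward the CD prediction will favor CD. Only a ratio that remains close to one as unfolding sets in will favor exchange.

The final report will show both estimates and reserve the term “global gain” for a value supported by step 4 or step 5.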